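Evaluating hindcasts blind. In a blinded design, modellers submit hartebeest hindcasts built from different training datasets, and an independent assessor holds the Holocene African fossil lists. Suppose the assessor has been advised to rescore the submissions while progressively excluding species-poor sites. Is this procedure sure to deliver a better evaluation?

It works as a check on the comparison, but it should not be expected to improve discrimination. Blinding leaves the effect of site selection intact. Excluding poor sites lowers hartebeest specificity, true skill statistic and AUC, while sensitivity and precision tend to increase. Differences among training datasets persist through these shifts.

The assessor should lock the submissions, score all sites, and raise the minimum stepwise, provisionally to between five and ten species. The report should give scores and prevalence at every level, including the unfiltered one, and endorse the differences that hold throughout.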